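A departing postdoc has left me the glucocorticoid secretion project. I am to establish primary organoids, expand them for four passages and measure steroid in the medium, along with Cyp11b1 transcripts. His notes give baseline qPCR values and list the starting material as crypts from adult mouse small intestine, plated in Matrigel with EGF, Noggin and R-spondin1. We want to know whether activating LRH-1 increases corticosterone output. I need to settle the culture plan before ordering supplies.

The starting material is intestinal crypts, and that settles the format. Crypts carry Lgr5-positive stem cells, which renew themselves and can each generate an organoid inside a gel.

The steroid readout did make me think of adult human adrenal cortex. Those cells proliferate little and rely on self-assembly, probably the reason they do badly in domes, where they grow adherently and are mostly lost on splitting. They belong in matrix-free medium on low-adhesion plastic, with expansion fading after about three passages. Making a glucocorticoid does not give gut epithelium that growth behaviour, so I will order the Matrigel.

My plan is to release crypts with cold EDTA, mix a few hundred into each dome, let the gel set at 37°C and overlay the medium in his notes. I will feed every two to three days and split the budding organoids about weekly. At passage four I will compare agonist with vehicle, include cell-free domes as assay blanks and normalise corticosterone to DNA content.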